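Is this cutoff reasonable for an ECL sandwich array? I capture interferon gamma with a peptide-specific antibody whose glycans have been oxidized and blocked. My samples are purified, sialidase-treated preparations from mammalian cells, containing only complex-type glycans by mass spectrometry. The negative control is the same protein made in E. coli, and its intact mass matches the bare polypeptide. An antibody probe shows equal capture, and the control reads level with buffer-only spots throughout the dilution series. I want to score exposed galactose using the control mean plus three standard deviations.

Go ahead and calculate that cutoff from replicate wells of your E. coli protein. Take their mean ECL signal, add three times their standard deviation, and compare samples at matched capture, in the range where signal still rises with input.

The time to distrust a supposedly galactose-free control is when it carries other glycans. Yeast-expressed protein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL, and its ECL signal can even exceed that of a galactosylated form. That raises the cutoff and hides true positives. Mannose cross-reactivity is the suspected cause, but it is unproven and results differ among labs, so each control needs checking by measured binding.

Your control's mass shows that it has no glycans at all, and you have already checked that it stays at background when properly captured. Your samples also lack high-mannose glycans, so that ambiguity does not affect them either. There is no reason to replace the control. Score the preparations as planned, using their mass spectra to support the galactose assignments.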